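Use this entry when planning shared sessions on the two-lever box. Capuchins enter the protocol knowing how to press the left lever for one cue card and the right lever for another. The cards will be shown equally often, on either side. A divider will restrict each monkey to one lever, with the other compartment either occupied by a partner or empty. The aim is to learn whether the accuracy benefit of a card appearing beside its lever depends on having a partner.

The divider makes doing nothing the correct answer on half the trials, and these monkeys have never been taught that answer. Capuchins show constant responding in manual tasks as well as with joysticks. Pressing for every card scores 50% wherever the card appears, so the empty-compartment condition returns zero automatically.

1. **Tabulate solo accuracy and presses to each card.** This matters most, because a difference score conceals constant pressing and results differ between labs. Expect both press rates near 100%. A monkey that clearly presses more for its own card can go straight to step 7.
2. **Try teaching the others to wait.** Show cards centrally for 20 forced trials, 10 per card, and then in 40-trial blocks. Central cards keep position out of the lesson. With joysticks, brown capuchins come to withhold on about a third of no-go trials and show a solo compatibility effect. Retraining is untested with levers, so treat that outcome as possible here.
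3. **Reward both correct outcomes equally.** Give one 45 mg pellet for a proper press or a proper wait, and a 5 s timeout for an error, so that restraint pays.
4. **Build the response window from 1 s to 5 s in steps.** Require two consecutive blocks at 80% or higher for each step, because longer waits demand more restraint.
5. **Refresh the rule before every test.** Use 20 forced trials, followed by 10-trial blocks until 8 are correct.
6. **Test twice with cards at the sides.** Give 40 balanced trials with waits rewarded and 40 with waits unrewarded, varying the order. This controls for how rewards fall in shared sessions.
7. **Analyse the controls that worked.** Confirm selective withholding in the test trials, since those supply the estimate. For monkeys that pass, compare shared and solo accuracy in a binomial mixed model with subject as a random effect, and report raw accuracy and withholding alongside it.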